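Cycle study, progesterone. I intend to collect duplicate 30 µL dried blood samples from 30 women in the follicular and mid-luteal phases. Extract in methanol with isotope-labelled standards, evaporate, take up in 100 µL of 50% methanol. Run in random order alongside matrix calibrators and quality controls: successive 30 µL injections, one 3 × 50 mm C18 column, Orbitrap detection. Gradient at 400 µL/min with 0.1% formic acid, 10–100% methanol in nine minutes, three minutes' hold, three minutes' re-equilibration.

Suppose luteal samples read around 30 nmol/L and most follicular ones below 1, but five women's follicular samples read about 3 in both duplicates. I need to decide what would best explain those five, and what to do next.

Your luteal samples contain about 0.9 pmol of progesterone, so at full recovery you inject roughly 85 pg, against 8 pg for the five unusual samples. Neither approaches column capacity, and the labelled standard should correct differences in recovery and ion suppression.

Carryover is worth considering because progesterone is hydrophobic and random ordering puts low samples after high ones. To add 2–3 nmol/L, though, it would have to reach 7–10% of a luteal injection, whereas a working autosampler typically carries roughly 0.1% or less. Your column holds about 0.25 mL of liquid, and progesterone elutes before the gradient ends, so the hold provides about five further column volumes of pure methanol. Re-equilibration provides another five, which is adequate. The pattern also argues against a faulty injector. About half your follicular injections will follow a luteal one, so heavy carryover would produce many discordant duplicates, as well as high readings in low controls.

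Something specific to those women's samples fits better. An interfering steroid, or progesterone cream on a fingertip, could affect both duplicates. However, chromatography and accurate mass exclude most interferents, and cream would be unlikely to give five similar, modest values. Physiology readily gives 3 nmol/L, either while the previous corpus luteum is regressing in the first days of bleeding or as progesterone begins rising around ovulation. Adrenal secretion can also contribute.

The best explanation is that these five really had higher progesterone, most likely because sampling fell near one end of the follicular phase. Check collection dates against the preceding and following periods and any LH results, and ask about hormone products. Confirm retention times and any qualifier ions, and reinject the remaining extracts after a blank. I expect them to stay near 3. If so, retain the values, and resample around days 4–6 if you need a true baseline.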